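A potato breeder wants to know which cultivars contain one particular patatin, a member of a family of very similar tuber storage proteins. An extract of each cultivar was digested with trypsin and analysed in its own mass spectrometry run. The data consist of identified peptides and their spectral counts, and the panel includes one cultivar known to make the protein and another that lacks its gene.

Observed signal is real signal plus background. Real protein yields strong peptides throughout its length, whereas background yields scattered traces. Because those traces can include several unique peptides, finding two cannot establish presence.

It follows that breadth and strength must be judged together. Using only peptides exclusive to this patatin, calculate 100 × residues covered in one cultivar / residues covered in any cultivar. Plot this against mean peptide count, and cut between the groups, guided by the known negative. Strong, nearly complete coverage indicates presence, and patchy traces indicate probable absence. Leave other patterns unresolved, and confirm representative calls independently.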